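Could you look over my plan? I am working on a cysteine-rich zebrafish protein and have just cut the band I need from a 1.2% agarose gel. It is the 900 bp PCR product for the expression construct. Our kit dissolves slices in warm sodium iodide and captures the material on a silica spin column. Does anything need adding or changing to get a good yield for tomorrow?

Follow the kit as written. Dissolve the slice, bind, wash with the supplied ethanol buffer, spin the column dry and elute in water or dilute Tris. Extra care is needed when recovering protein this way, because it can stick on the silica, possibly through oxidative crosslinking, unless about 1% thiol reductant goes in before heating. Your band is a PCR product, however. The cysteines it encodes are not in the tube, and DNA elutes readily in low salt. You need no reductant, and can go straight on to cloning.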